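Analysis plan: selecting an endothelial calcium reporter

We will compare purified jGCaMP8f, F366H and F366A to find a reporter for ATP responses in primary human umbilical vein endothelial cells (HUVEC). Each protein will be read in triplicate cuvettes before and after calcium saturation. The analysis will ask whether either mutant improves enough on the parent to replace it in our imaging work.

The primary measure will be saturated divided by calcium-free fluorescence with magnesium present. Cuvettes will contain 0.5 μM sensor in 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂ at 20°C, with pH maintained at 7.5 during CaCl₂ addition. Saturated brightness will be secondary.

This much magnesium elevates the parent's baseline and shrinks its range about fourfold, while affecting both mutants considerably less. Omitting it could make a useful replacement appear trivial.

Will including magnesium guarantee the right choice? No. Ranges obtained this way overstate F366H's advantage in HUVEC, where GCaMP6f responds more strongly despite a smaller range in magnesium. It also remains unsettled whether F366H's gains in cells reflect its magnesium sensitivity or its calcium affinity, resting activation or pH sensitivity.

Cuvette results will therefore determine only the shortlist. Finalists, jGCaMP8f and GCaMP6f will be imaged in HUVEC with ATP and 5 μM ionomycin. We will adopt the adequately bright sensor that reports ATP best.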